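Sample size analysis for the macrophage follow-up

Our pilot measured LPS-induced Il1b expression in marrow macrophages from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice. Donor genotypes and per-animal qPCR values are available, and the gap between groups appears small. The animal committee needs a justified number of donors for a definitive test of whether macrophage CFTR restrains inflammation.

We will not calculate numbers from the pilot difference. Macrophages of this strain express human CFTR from the nominally intestinal transgene, which may shrink the gap, although functional rescue is unproven. Any larger cohort would still compare two CFTR-expressing groups.

We will instead request Cftr-null donors without the transgene, plus wild-type littermates. A small initial cohort will establish that their macrophages are deficient, using RT-PCR and immunoblotting able to detect both species' CFTR. Its between-mouse variance and the smallest biologically important effect will then determine the final group size.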